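A lung biologist would naturally assume that when nanoparticles take longer to cross one cell line, its cells transport them more slowly. But cultures grown in air cover themselves with different depths of liquid, and the lag possibly reflects a longer journey to the cells.

Or take RNA hairpins, judged by how much they suppress a glowing reporter. A long attached target can leave extra glow, possibly because protein production continues after distant cuts. Both times, a bystander variable gets written into the verdict.

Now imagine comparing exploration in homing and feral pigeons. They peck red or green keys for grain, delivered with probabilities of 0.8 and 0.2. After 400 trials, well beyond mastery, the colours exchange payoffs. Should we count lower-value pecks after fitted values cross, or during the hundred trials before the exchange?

Look for a bystander that adds to the count, because the group carrying more will win undeservedly. In place of liquid depth or insert length, we have habit, which could make the more stubborn birds seem more inquisitive.

Choose the earlier window, where habit and value point to the same key. After the exchange, a lower-value peck is usually a peck at the old favourite. Crossing values don't mark the end of habit, which can remain for dozens of trials. How long it lasts in these birds needs checking, so plot later returns to the old colour separately. A group difference found only there would suggest habit or slow relearning.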